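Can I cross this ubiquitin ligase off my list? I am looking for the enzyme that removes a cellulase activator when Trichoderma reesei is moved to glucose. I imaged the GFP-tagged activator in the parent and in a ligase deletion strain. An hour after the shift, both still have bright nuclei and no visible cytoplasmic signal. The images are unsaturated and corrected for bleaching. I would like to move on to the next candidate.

Crossing it off now could discard the very ligase you want. The parent might destroy the activator while the mutant preserves it, yet both could glow alike. GFP resists proteolysis and appears to escape poorly from nuclei in this fungus. That retention is not firmly established, but imaging a GFP-only strain helps check it.

Repeat the shift, imaging and immediately freezing both strains at 0, 15, 30 and 60 minutes. Extract cold with protease inhibitors and run an anti-GFP Western blot, about 20 µg per lane, retaining everything down to free GFP at 27 kDa. Include an untagged strain, a small GFP-only load and a stable fusion to help catch extraction damage.

Using unsaturated bands, compare loading-normalized full-length signal between strains. Also calculate full-length signal divided by total GFP-specific signal. Where that fraction drops, stop using brightness for abundance.

Then add cycloheximide, starting around 50 µM, to separate degradation from synthesis. Slower loss of full-length protein in the mutant keeps your candidate alive. For now, you know only that nuclear fluorescence persisted.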